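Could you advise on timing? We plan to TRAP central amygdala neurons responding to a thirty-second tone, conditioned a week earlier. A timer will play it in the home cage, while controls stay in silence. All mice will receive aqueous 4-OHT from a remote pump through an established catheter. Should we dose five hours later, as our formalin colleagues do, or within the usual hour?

Your colleagues wait because their control is an intervention, and a control that evokes the measured response eats into the effect. Cell migration assays can suffer similarly when supposedly uniform attractant still draws cells outward, possibly because the gel binds some of it. With formalin, handling and puncture activate the central amygdala, so saline raises labeling at a two-hour delay. By five hours that has largely faded, while formalin's activity continues.

For that problem to arise, the delivery procedure has to excite the region. Nobody holds or pricks your mice on labeling day, and your controls get no sham stimulus. You therefore have no injection response to outwait, and a long delay risks missing the tone's brief one. Dose within the usual hour and compare directly with the silent controls.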